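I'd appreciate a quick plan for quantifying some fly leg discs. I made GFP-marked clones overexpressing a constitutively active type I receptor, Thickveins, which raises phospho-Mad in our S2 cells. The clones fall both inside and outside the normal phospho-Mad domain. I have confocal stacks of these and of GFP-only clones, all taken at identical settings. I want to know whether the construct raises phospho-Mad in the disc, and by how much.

A standard comparison of clones with control tissue will answer this. Extra controls become necessary when you activate one pathway's receptor and read a parallel pathway. Activated Baboon, for instance, can lower phospho-Mad, probably by holding Punt away from Thickveins while phosphorylating mainly dSmad2. Your construct is Thickveins itself, and Mad is its preferred substrate. Any Punt it engages still serves the pathway you are measuring, so you can skip Punt co-expression and expect an increase.

1. Outline clones in the GFP channel without viewing phospho-Mad, and confirm that the phospho-Mad channel is not saturated.

2. Measure background-subtracted nuclear phospho-Mad in each clone and in unmarked cells at a similar distance from the Dpp source.

3. Take the difference, and do the same for GFP-only clones, which should give about zero.

4. Average within each disc and treat discs as your replicates. Report the difference between genotypes with a confidence interval.

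Present clones inside and outside the normal domain separately, because the gain may be smaller where signaling is already strong.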